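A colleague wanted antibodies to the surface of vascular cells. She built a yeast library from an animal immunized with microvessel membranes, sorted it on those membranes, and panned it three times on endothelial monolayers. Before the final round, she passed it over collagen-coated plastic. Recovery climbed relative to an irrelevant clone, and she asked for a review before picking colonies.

The climb shows that her yeast bind something in the well. Both microvessel membranes and monolayers can contain extracellular matrix, so most of the pool could be matrix binders. The irrelevant clone measures only background sticking. Her collagen step lacked most matrix antigens and came after two rounds in which those binders could multiply.

She should grow the same endothelial cells with dextran sulfate to promote deposition, remove them without enzymes, and test her starting pool on the remaining matrix. Unless binding is at background, she should repeat the panning with subtraction in every round, including the first. That means two hours on matrix at 4°C, then two hours on live cells for the unbound yeast, with only the cell-bound yeast regrown.

For each substrate, she should divide yeast recovered by yeast applied. Picking can begin when cell recovery is well above matrix recovery and clearly above the control. The advantage over collagen has not been measured directly, so she should confirm each clone on both substrates.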